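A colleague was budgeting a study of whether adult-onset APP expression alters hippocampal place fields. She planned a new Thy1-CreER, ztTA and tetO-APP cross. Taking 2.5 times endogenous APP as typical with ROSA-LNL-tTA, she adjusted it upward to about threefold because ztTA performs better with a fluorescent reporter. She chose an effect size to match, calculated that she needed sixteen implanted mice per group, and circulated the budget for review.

The threefold figure was borrowed from a different converter, and nobody has measured APP in the proposed mice. Expression requires stop-cassette excision, tTA production and responder activation in the same cells. Failure at any step can abolish it, so reporter efficiency cannot serve as a multiplier. With neuronal CreER and tetO-APP, ztTA can give no detectable cortical transgene despite its CAG promoter. She should assume endogenous APP levels until shown otherwise, which leaves her power calculation without an effect to detect.

I would rebuild the budget around ROSA-LNL-tTA, expecting two- to threefold total APP, and fund a pilot before any implants. She should compare about four induced triples with equal groups of untreated triples, nontransgenics, responder-only mice and converter-plus-responder mice. Two weeks after tamoxifen, she should probe hippocampus for human APP with 6E10, including a positive lysate, and quantify total APP with Y188. The measured level can then inform her effect size.

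The evidence against ztTA comes from one laboratory, so she could include it in the pilot if she already owns it.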